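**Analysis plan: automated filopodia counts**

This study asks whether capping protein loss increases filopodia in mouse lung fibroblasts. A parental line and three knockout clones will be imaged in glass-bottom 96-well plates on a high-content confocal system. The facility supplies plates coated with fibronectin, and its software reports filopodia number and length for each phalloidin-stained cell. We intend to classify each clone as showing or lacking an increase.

**Design.** Each line will occupy uncoated, poly-L-lysine and fibronectin wells, at low density and one serum concentration. The first two surfaces are the primary conditions. The standard plates alone could yield false negatives, because knockout fibroblasts on fibronectin can accumulate stress fibers and adhesions without gaining filopodia.

**Acquisition.** A pilot will identify the earliest time when all lines have attached and parental spreading is stable. Dispensing will be slow, since automated washing could remove the loosely attached knockouts. We will project unsaturated stacks.

**Estimates.** Within each independent plating and surface, we will subtract the parental mean from each clone's mean, for both number and length. We will then subtract the fibronectin difference from the difference on each primary surface. The expected increase is unknown, so pilot data will guide replication.

**Interpretation.** No clone will be classified as negative from fibronectin wells alone. An increase restricted to weak adhesion, with enlarged vinculin-positive adhesions on fibronectin, will be read as masking. Live recordings must exclude retraction fibers, and every classification will specify its coating.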